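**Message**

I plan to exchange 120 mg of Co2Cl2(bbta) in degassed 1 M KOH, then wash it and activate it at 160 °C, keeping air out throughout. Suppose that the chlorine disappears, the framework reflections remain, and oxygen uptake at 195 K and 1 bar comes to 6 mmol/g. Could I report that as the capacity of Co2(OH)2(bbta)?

**Reply**

Most people would worry about air oxidising cobalt in base, but your handling excludes that.

I would question using such a powerful reagent with no milder comparison. Once a treatment is strong enough to do its job, further strength may mainly consume the product. In frozen shrimp digestive gland, thawing already frees the nuclei, and adding detergent can wreck them, probably by attacking them directly.

Your KOH may likewise go too far. It can produce significant Co(OH)2, probably by separating cobalt from the linker, which needs no air. Chlorine would still vanish, and the surviving framework would still diffract. Uptake per gram would fall, however: about a fifth by mass of nonporous solid would turn the expected 7.6 mmol/g into your 6. You could be reporting a mixture's capacity, though uptake alone wouldn't prove it.

Experience varies among labs, so look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα. Fluorescence can hide weak peaks, and amorphous material escapes detection, so also compare your analysis with 23.25% C and 27.11% N.

For the sample you report, use 120 mL of 1 M aqueous ammonia at room temperature for 24 hours, three times with fresh solution. Wash for three days in water, activate, and apply the same checks.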